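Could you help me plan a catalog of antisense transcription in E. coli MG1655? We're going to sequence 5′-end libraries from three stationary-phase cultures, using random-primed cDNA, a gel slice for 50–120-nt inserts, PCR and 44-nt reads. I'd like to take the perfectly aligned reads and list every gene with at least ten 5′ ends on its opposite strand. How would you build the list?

Your perfect-alignment filter relies on that gel slice keeping out short inserts. Expect around half the reads to reach 3′ adapter anyway, which could push real antisense sites below ten counts.

Look for adapter in the raw files. If it is frequent, trim it, or remove 3′ bases one at a time until each read matches exactly. Try a 16-nt minimum, accepting only lengths that map clearly above shuffled controls. Tally starts separately by strand and matched length, then apply your threshold to uniquely mapped reads of the accepted lengths.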